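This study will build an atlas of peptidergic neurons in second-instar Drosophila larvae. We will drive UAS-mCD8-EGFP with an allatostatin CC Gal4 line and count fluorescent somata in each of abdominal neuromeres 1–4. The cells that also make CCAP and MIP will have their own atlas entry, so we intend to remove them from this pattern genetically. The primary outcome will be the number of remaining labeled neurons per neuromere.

Use Burs-Gal80 or Pburs-Gal80 for the exclusion, and verify it in second instars before counting. With MIP-Gal4 in wandering third instars, both suppress EGFP in these cells, whereas CCAP-Gal80 leaves some. Similar leftover label would inflate our counts.

Because that advantage is unproven for our driver and stage, we will co-stain for MIP and EGFP, with and without Gal80. The excluded cells must retain MIP and lose EGFP in all four neuromeres, while target cells remain labeled. We will take counts from a genotype that meets this criterion.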